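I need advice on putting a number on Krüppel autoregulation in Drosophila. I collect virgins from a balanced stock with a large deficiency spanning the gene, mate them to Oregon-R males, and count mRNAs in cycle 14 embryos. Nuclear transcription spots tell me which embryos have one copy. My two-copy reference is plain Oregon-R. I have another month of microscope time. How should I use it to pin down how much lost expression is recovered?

Spend it on deficiency males crossed to Oregon-R virgins, so that one-copy embryos and controls have equivalent mothers. A mother heterozygous for many deleted genes may lay altered eggs that boost zygotic transcription, making incomplete recovery look total. Imaging more of her embryos cannot remove that bias.

Run your existing direction in parallel. Calculate R, the one-copy mean over the two-copy mean, for each cross, and bootstrap embryos for intervals on both ratios and their difference. Show both, but quote 2R − 1 from the paternal deficiency as the fraction recovered.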